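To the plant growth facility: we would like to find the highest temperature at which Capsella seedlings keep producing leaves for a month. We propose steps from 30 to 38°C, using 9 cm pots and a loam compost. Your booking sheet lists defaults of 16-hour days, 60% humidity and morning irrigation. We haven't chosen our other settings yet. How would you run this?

Thank you for asking before booking. A temperature ladder at one relative humidity is also a ladder of dryness, because the air's capacity for water climbs with each step. The point where something fails may then be set by either.

On our defaults, the vapor pressure deficit would rise from about 1.7 to 2.6 kPa. If Capsella's roots can't meet that demand, your estimate will be too low.

We suspect this because potted Arabidopsis, a close relative, needs at least 80% humidity for weeks above about 32°C, and with it grows at 36°C. Water stress is the probable reason, but the evidence is slight and the numbers may not transfer. We suggest first growing equally watered Capsella at 35°C at both 60% and 80%, with loggers at leaf height. Better growth in the humid group would show that our default understates its tolerance. In that case, run the ladder at a steady deficit near 1.1 kPa, which means about 80% at 35°C and 83% at 38°C, and report the humidity with whatever limit you find.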